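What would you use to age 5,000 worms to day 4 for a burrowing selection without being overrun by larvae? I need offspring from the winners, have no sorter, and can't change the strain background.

I'd use a one-day FUdR pulse, then daily filtration through a 40 µm nylon cell strainer, which retains adults while eggs and young larvae wash through. The pulse stops early eggs hatching and can increase offspring from day 4 matings. Use filtration alone if germline or DNA replication phenotypes matter.

Synchronize by bleaching and grow at 23°C, with about 500 worms on each of ten 10 cm plates seeded with concentrated OP50. Start with 30 to 50% extra to cover losses. Give 25 µM FUdR from 48 to 72 hours after bleaching. From then on (adult day 1), wash them off daily in M9 with 0.01% Triton X-100 to limit sticking, divide among several strainers, rinse by gravity, and backwash onto fresh, drug-free plates within ten minutes. Check the first filtrate for escaping adults, and use 30 µm mesh if needed. Don't skip a day, because older larvae stay with the adults, and filter again just before selection.

Without mesh, let adults settle in 15 mL tubes for two to three minutes, remove the supernatant and repeat three times. This is gentle but leaves more larvae.

The catch is that day 4 hermaphrodites have nearly exhausted their own sperm. Collect winners without azide and plate them individually with three to five young males of the same strain. Keep several times more winners than you need, since some won't breed. The pulse's gain is uncertain, so first compare offspring from small pulsed and untreated groups mated on day 4. Start a male stock about two weeks ahead by heating L4s at 30°C for five to six hours. If you need self progeny, skip FUdR and select on day 3 instead.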